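# Dosing CX-5461 in glutamine-deprived cells

In cultured HCT116 colorectal cancer cells deprived of glutamine, the RNA polymerase I inhibitor CX-5461 fails to lower pre-rRNA or activate p53 at 1 µM. Raising the dose to 10 µM restores both responses. A dose borrowed from complete medium can therefore make a working p53 pathway look broken.

The failure at 1 µM lies upstream of MDM2. Ribosomal proteins uL5 and uL18 are still made but are not detected bound to MDM2, while an MDM2 inhibitor still stabilises p53. Why pre-rRNA fails to fall is unknown. Its level reflects both synthesis and lifetime, so claims about transcription need nascent RNA labelling.

The p53 rise at 10 µM does not prove nucleolar stress. DNA damage from topoisomerase II inhibition is a possible explanation that has not been shown. Call the response nucleolar stress only if it depends on uL5/uL18.

Glutamine withdrawal suppresses p53 induction by 1 µM CX-5461 in several cancer lines. Suppression also occurs at 0.4 mM glutamine, and with the polymerase I inhibitors BMH-21, CX-3543 and actinomycin D. The dose rescue appears to be established only in HCT116 cells, and not for other lines, other inhibitors or dialysed serum. The usual 1 µM still activates p53 in complete medium, or when only glucose or certain other amino acids are withdrawn.

More drug is not always enough. When glucose, amino acids and serum are all removed, 10 µM lowers pre-rRNA without raising p53. In HCT116 xenografts, even high doses fail to raise p53.

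A workable setup is glutamine-free DMEM with 10% fetal bovine serum, with or without 4 mM glutamine, for 16 hours before an 8-hour treatment. Measure p53 by immunoblot and pre-rRNA by RT-qPCR of the 5′ external transcribed spacer, relative to each medium's own vehicle. Include an MDM2 inhibitor such as AMG 232 as a positive control.

Compare vehicle, 1 and 10 µM in both media:

- If 1 µM moves both readouts, keep it.
- If only 10 µM does, use it or titrate down.
- If only pre-rRNA falls, examine translation and the positive control.
- If only p53 rises, suspect DNA damage and measure γH2AX.
- If neither moves, check the drug stock and nascent RNA synthesis.

If you cannot run this comparison, use 10 µM in serum-containing medium that lacks only glutamine, and do not infer a downstream block from unchanged p53 alone.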